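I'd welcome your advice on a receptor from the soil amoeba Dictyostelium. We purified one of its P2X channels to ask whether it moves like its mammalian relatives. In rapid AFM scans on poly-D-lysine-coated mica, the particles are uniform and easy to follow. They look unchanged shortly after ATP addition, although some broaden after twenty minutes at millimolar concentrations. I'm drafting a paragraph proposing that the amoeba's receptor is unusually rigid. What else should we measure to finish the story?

Calling the receptor rigid now could credit the amoeba with a property of your coating. Polylysine may clamp subunits or soak up ATP, and it can make a response appear hundreds of times slower. Your most useful next measurement is on a surface that holds the protein loosely, even though the movies will look less tidy.

Start with freshly cleaved mica and no coating. Incubate it at room temperature for 30 minutes under 1 M KCl with 10 mM Tris-HCl, pH 8.0. Exchange into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl, having checked that your channel works in this buffer. Leave out calcium, which can suppress the wider lobe separation in P2X4.

Allow about 30 minutes for adsorption and wash gently. Adjust the dilution and washing until each field holds ten or more well-spaced particles. Keeping light off the sample, introduce 200 µM caged ATP in the same buffer, and calibrate the photolysis yield so you know the released dose. Collect resting frames, then uncage without stopping. Use two frames per second unless the noise is low enough to go faster.

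Many particles will shift or rotate. Locate them afresh in each frame, bring them into a common orientation, and average about ten from the same moment. This recovers detail without pinning them down.

Look at single particles and unsymmetrized averages too, since enforcing threefold symmetry or keeping only lobed examples can overstate the change. Check that each receptor's lobes move as a group. Include a flash without caged ATP, test reversal by washout, and compare with receptors in a supported bilayer. Switch to that bilayer if the protein detaches or requires lipids.

These conditions derive from P2X4, and the contributions of coating and KCl remain uncertain. Test both mica preparations with the same pH and ATP delivery. Even clear lobe separation would not prove that the pore widens.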